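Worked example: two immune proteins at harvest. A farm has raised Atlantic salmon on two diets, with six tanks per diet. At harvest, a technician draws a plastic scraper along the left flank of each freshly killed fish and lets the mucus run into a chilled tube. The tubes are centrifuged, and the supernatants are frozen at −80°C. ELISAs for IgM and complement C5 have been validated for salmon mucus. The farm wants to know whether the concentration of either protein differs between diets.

Before interpreting a mucus assay, trace what the sample has touched. When mucus is soaked into a wipe, gauze or cotton and then spun out, the material can retain some proteins while releasing others. Using the same material throughout does not prevent this, so each target then needs a recovery test against split mucus processed without absorbent.

Here the mucus passed from a scraper straight into a tube. No absorbent was present to hold back either protein, and these samples are already the kind that would serve as the control in such a test. One supernatant can therefore supply both assays, and the usual analysis applies.

1. Thaw the supernatants on ice and mix them gently. Give all samples the same number of freeze and thaw cycles.
2. Dilute a portion for each ELISA as its validated protocol specifies.
3. Run samples in duplicate, with blanks, standards and a shared reference sample on every plate. Distribute both diets across the plates so that plate differences cannot pass for a diet effect.
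4. Fit each standard curve, read off the concentrations and multiply by the dilution factors. Repeat samples whose duplicates disagree or whose readings exceed the curve, and flag any below the quantification limit.
5. Average the fish within each tank, taking logarithms first if the values are strongly skewed. Diet was assigned to tanks, so there are six independent replicates per diet.
6. Compare the tank means for each protein, for example with Welch's t test, and report the difference with its confidence interval.

Describe the results as concentrations in scraped flank mucus, because collection method and body position are part of what was measured. The farm can make its comparison with the samples it has, with no further collection and no recovery correction.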